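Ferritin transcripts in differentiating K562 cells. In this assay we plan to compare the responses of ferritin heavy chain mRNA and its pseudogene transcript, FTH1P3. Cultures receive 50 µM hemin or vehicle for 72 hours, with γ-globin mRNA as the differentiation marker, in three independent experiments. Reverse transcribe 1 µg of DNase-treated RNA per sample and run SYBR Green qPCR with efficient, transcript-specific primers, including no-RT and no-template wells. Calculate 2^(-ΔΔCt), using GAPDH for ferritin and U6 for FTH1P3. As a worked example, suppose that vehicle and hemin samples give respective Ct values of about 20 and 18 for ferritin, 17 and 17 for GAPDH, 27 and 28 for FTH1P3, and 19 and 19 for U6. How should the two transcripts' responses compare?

Let's put the differences on the board first. For ferritin, ΔCt goes from 20 − 17 = 3 to 18 − 17 = 1, so ΔΔCt is −2. For FTH1P3, it goes from 27 − 19 = 8 to 28 − 19 = 9, so ΔΔCt is +1.

Could differentiation move the references and manufacture that contrast? Hemin changes metabolism and growth, and we are using a different reference for each target. But we load 1 µg of RNA each time, and GAPDH stays at 17 while U6 stays at 19. To erase the contrast, we would need a three-cycle, or eightfold, shift between the references, and we see none. A hidden change would require both unrelated RNAs to move together and be cancelled by an opposite change in loading or reverse transcription. Even that would affect both targets equally. Normalising both to GAPDH gives us the same answer.

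Could the abundant parent transcript, or genomic DNA, swamp the pseudogene signal? The gaps of seven and ten cycles suggest that ferritin is very roughly a hundred to a thousand times more abundant, so specificity matters. However, the primers are specific, and cross-amplification would pull FTH1P3 upward with ferritin, opposite to what we see. Genomic DNA would appear in the no-RT wells. If those are blank or at least five cycles later, it contributes about 3% or less. Ct values of 17 to 28 also sit comfortably within the usual quantitative range.

So we read ferritin heavy chain mRNA as rising about fourfold while FTH1P3 falls to about half, an eightfold increase in the ferritin-to-pseudogene ratio. With γ-globin induction confirmed, these are opposite responses accompanying hemin-induced erythroid differentiation, although they do not show that either transcript regulates the other.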